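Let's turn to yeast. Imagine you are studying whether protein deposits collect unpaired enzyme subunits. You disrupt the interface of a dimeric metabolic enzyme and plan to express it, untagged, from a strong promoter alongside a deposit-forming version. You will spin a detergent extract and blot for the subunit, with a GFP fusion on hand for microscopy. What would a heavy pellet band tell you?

It would tell you that the subunit is insoluble. To say that the deposits made it so, you must know what it does without them.

Human SOD1 shows why. Overexpress the untagged monomer F50E/G51E in HEK293FT cells, and by 48 hours it is about as insoluble as A4V, a strongly aggregating disease mutant, plausibly because it cannot dimerize. Wild type barely pellets. Now put a fluorescent tag on that monomer, and it looks soluble. It even washes out of permeabilized cells. So a smooth green glow cannot vouch for your untagged protein.

Will a yeast enzyme do this too? I couldn't tell you in advance. Make three strains, expressing your exact subunit alone, wild type, or a known aggregator. Use the promoter, harvest time and detergent of your real experiment, and compare pellet-to-supernatant ratios over three repeats.

If the subunit starts near wild type and rises with the deposit former at matched gene dosage, call that induced insolubility. If it already pellets heavily, demonstrate association another way before you say the deposits collected it.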